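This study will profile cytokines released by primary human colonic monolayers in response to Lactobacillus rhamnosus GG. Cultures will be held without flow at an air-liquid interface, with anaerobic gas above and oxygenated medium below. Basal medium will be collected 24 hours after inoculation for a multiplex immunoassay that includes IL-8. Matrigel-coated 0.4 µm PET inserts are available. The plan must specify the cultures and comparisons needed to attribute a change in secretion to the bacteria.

Grow every group on 8 µm PET with a thin, anchored, dried collagen I film under the Matrigel. This support keeps the sheet intact through a day of coculture. Monolayers on the available 0.4 µm inserts look sound in air, but develop damaged patches under anaerobic gas and largely die or detach after a day with this organism. Their cytokine profile would confound a response to bacteria with loss of the secreting cells.

Cultures will spend six days submerged and four at the aerobic interface before anaerobic coculture with 1,000 colony-forming units in 100 µL. Growth factors will remain throughout the interface stages, because withdrawal reduces viability.

The film support itself raises basal IL-8 roughly eightfold at the aerobic interface. Each cytokine will therefore be compared with bacteria-free controls on that same support, under the same gas. Live-cell coverage across the entire membrane will accompany each sample, since scoring only attached cells overlooks detachment.

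A second day requires washout and reinoculation and brings more cell death, so the primary endpoint is fixed at 24 hours.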